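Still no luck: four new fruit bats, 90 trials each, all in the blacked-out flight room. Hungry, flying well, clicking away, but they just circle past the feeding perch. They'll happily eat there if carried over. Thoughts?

My best bet is that they've never learned where the perch is from the air, and darkness is making that hard. Egyptian fruit bats, which I assume these are, probably learn a room by sight and then lean on memory in the dark. Being carried over doesn't teach the approach, either. I'd pause the dark trials and try this:

1. Light the room to about 28 lux, make the perch visually distinct, and let them fly freely to find it. Landings within two or three sessions would point to darkness as the obstacle.
2. If they still circle, teach the approach. Let each bat step from your hand onto the perch, then fly from 20 cm, 50 cm, a metre and so on, moving back after three successes. Reward immediately, and stop feeding them for being carried.
3. If they approach but abort, check the perch. They need a rough grip, such as mesh, and at least a wingspan of clearance. A small solid panel behind it gives a stronger echo.
4. Once they land on eight of ten trials on two consecutive days, dim to darkness over several sessions with the perch fixed, going back a step if needed. Retrain to the same criterion before testing. Count landings after several passes, since even trained bats circle more in the dark.

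If a week of that fails, move the feeder to wherever they already land and shift it gradually, or fly them with a trained bat. If the design forbids ever seeing the room, do steps 2 and 3 under infrared.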